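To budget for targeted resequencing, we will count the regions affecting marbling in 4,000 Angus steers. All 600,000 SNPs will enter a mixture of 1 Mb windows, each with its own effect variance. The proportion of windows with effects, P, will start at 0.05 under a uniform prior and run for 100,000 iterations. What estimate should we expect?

This model has two ways of saying that nothing is there. When two settings explain the data equally well, the data can hardly choose between them. Here an excluded window resembles an included one with a tiny variance, so expect about 0.05, and a budget reflecting your starting guess. A common variance alone can instead push P towards one, probably because so many SNPs can fit noise.

Estimate P at lower density and then hold it fixed, an approach supported so far only by simulation:

1. Thin evenly to about 50,000 SNPs and use a common variance, expecting ten SNPs per included window.
2. Start chains at 0.04 and 0.4. Distrust estimates that follow their starts or near one.
3. Fix P at the posterior mean and fit every SNP, expecting two per included window, with the variance prior recalculated.
4. Repeat at the pilot's credible limits before costing the regions.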